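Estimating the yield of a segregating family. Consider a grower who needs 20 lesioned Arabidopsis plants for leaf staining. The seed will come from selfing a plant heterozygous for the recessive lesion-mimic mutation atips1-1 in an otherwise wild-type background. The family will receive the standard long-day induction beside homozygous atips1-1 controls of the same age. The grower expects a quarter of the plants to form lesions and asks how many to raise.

The background is otherwise wild type, so only the lesion mutation segregates. Recessive expectations fail when sid2-1 is also in the cross, since a single copy prevents visible atips1-1 lesions. This family carries no such suppressor, and the ordinary ratio applies without further testing: one quarter will be homozygous and form lesions.

For about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) reaches 20. With p = 0.25, the grower should raise about 120 plants, sowing extra to cover germination losses.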